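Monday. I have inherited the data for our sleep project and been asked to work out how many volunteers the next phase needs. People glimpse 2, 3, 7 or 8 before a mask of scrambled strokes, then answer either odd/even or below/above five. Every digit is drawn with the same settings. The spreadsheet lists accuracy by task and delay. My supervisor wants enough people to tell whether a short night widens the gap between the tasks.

My sample size depends on what that gap means. If those strokes bury 2 and 8, an apparently empty screen signals "even" but says nothing about magnitude. I could be budgeting to study guessing, and task averages won't tell me.

I'll first run present/absent trials, half blank, and compute z(hits) − z(false alarms) per person, digit and delay. Then I'll adjust each digit's stroke width until detection agrees at middling delays. Matching is unproven, so I'll recheck detection. Only then will I remeasure the gap, using those widths in both tasks, and plan recruitment.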